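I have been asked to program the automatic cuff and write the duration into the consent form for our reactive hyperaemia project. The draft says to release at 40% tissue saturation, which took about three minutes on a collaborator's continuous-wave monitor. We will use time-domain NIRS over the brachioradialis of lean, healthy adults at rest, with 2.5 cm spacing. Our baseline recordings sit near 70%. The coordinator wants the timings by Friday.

Everything here depends on how fast our own instrument's reading falls. Their timing implies 10 points per minute, but I cannot carry that across devices or assume that deeper sensing makes ours quicker. For our setup I should expect about 4. Reaching the target would then take (70 − 40)/4 = 7.5 minutes, far longer than volunteers would have been told. I will propose a fixed three-minute release, expecting roughly 58% if the decline stays linear. That rate is provisional, so I will check first-minute slopes in a pilot, confirming pulse loss, before finalising the protocol.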